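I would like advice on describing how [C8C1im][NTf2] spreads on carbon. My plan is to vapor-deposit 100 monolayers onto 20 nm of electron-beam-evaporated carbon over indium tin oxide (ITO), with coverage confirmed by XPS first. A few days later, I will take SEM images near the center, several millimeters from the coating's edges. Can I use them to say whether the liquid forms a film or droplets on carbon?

Most people would confirm coverage by XPS, image several fields and describe the result as wetting on carbon. For your sample, that is a reasonable approach.

It becomes unreliable when the coating opens or detaches after dosing, which SEM images indicate, without putting numbers on it, for some other conditions. For example, [C2C1im][OTf] leaves ITO showing at 100 monolayers, and [C8C1im][OTf] detaches carbon at the coating's edge. Your own liquid can develop pinholes at 200 monolayers.

You are using 100 monolayers of [C8C1im][NTf2] on 20 nm of carbon and looking well inside the edges. At that dose it spreads completely, and the surface there can reasonably be treated as carbon. You have no need to search for a lower dose.

Take images at low and high magnification across several central fields, and record the dose and the time since deposition. Expect a continuous film, so there should be no droplet shapes to fit. Go ahead as planned and report what you see as spreading on evaporated carbon.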